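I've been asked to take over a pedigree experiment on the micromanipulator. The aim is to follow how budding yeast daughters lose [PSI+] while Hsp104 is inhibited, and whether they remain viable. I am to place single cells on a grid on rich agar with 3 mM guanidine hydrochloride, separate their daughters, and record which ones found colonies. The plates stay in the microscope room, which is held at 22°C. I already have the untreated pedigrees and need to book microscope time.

Normally I'd approve the plates if a streak grew, but streaks can conceal inhibition of sparse cells. At 22°C, 3 mM can stop wild-type colonies forming, despite being almost innocuous at 30°C. Empty grid positions therefore wouldn't demonstrate a need for Hsp104 unless a drug-free deletion behaved likewise. I'll try to work at 30°C. Failing that, with no validated dose for this room, I'll array single wild-type cells here on 0, 0.5, 1, 2 and 3 mM, take the highest concentration that reliably allows colonies, and check that it still cures [PSI+].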